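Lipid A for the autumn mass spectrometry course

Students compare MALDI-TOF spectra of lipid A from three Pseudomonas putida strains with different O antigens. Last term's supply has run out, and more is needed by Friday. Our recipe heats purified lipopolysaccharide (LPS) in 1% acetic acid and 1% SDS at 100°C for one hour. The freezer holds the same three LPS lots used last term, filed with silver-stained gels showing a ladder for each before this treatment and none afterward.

An untested strain can resist this recipe even when its relatives cleave, and then needs stronger hydrolysis and confirmation by a second method. These very lots have already lost their ladders under standard conditions, so proceed as usual.

1. Match the lot numbers to the gels, because those gels are your evidence of cleavage.
2. Hydrolyze for the normal hour at normal strength, since harsher treatment risks stripping phosphate and acyl chains.
3. Extract the lipid A and record the conditions for next term. No time course is needed.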